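A bacterium can control a light-producing reporter perfectly while its sensor kinase, the signalling enzyme in charge, barely works. The remaining activity drives the whole response, so a damaging mutation appears harmless until the purified enzyme is assayed.

Similarly, yeast with a transport defect can deliver proteins normally to compartments called peroxisomes, because the carrier Pex7 is present in great excess. The defect emerges when the carrier is made scarce. Both tests need so little activity that most of it can vanish unnoticed.

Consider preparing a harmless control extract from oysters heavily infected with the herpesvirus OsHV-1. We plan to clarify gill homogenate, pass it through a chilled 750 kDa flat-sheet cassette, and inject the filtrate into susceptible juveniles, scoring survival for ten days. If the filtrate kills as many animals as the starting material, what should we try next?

Here too, a process is being graded by an outcome with an upper limit. Once a small input produces the full effect, large reductions go unrecorded. Virus corresponds to the surplus kinase or carrier, and death to the reporter or delivered protein. Equal mortality could therefore persuade us that the cassette removes nothing, when it removes nearly everything. Unlike the geneticists, however, we need to abolish the response, so merely revealing a partial reduction won't finish the job.

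Hollow fibres rated at 750 kDa can pass about 5% of OsHV-1, although particle size predicts complete retention. That twentyfold lower dose can kill injected oysters about as well as the original, probably because it still saturates mortality. Whether a cassette leaks similarly needs checking.

Measure viral genomes in feed and filtrate by qPCR, and multiply concentration by injection volume to find the dose per animal. Then refilter at 500 kDa, the largest hollow-fibre cutoff known, on thin evidence, to give a nonlethal filtrate. Restore fractions to the starting volume and compare survival against feed and seawater controls. If deaths persist, try 300 kDa, and select the membrane by the infectivity of what passes through it.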